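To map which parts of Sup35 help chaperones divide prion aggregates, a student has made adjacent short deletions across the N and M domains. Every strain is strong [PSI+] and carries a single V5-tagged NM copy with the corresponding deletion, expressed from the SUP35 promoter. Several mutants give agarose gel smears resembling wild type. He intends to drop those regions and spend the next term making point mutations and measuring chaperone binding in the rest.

**Question 1. What must he establish before dropping a region?**

He must learn how its deletion behaves without the V5 fragment. Co-expressed NM can make differently sized aggregates look alike, even with all three precautions of one copy, native promoter and matched mutation. He could therefore discard the very region he is seeking. His priority is SDD-AGE of tracer-free mutants against tracer-free wild type at comparable Sup35 levels. For now, he can claim only that he detected no difference with the fragment present. Nor can he assume hidden effects, because masking is known from one deletion in one background with strong [PSI+]. Each mutant needs its own comparison.

**Question 2. How should he measure chaperone binding in the mutants he keeps?**

He should insert the epitope between M and C in full-length Sup35 bearing each mutation. He then runs tagged and untagged pairs together, accepting a construct only when the difference points the same way and is about as large.

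Next he heats lysate in SDS at 53°C and, separately, at 100°C. Dividing the first signal entering an SDS-polyacrylamide gel by the second gives s, the soluble fraction. After a pull-down with the accepted construct, binding equals co-captured chaperone / [captured Sup35 × (1 − s)], which expresses it per unit of aggregated protein.

**Question 3. What if an untagged mutant still looks nearly normal?**

He should test how quickly it rebuilds heritable seeds. He treats the tracer-free pair with 3 mM guanidine hydrochloride for about 12 hours, ending before cells lose the prion, then washes and counts seeds through recovery. Given unchanged conversion, the combination of lagging recovery, larger aggregates and more soluble Sup35 signals impaired fragmentation, and the region stays on his map. A weakened Hsp104 allele can bring out a marginal defect, while steady-state seed counts alone may overlook it.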